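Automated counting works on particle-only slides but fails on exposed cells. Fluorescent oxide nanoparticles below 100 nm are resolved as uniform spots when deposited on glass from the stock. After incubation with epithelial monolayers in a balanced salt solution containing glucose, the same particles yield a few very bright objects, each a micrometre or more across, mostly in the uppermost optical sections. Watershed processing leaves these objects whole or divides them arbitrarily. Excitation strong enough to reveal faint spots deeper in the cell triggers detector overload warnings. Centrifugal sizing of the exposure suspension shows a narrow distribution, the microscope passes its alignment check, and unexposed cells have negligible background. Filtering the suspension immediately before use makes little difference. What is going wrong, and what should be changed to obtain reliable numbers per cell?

The particles are most likely agglomerating at the apical cell surface because the exposure lacks serum. In protein-free saline, bare oxide can stick to membranes, and small amounts of secreted protein or mucus may bridge particles together. This happens after dosing, so sizing and filtering the suspension miss it. Watershed cannot recover particles that were never resolved.

Expose in medium with 10% serum, or try precoating the particles by mixing the stock with albumin, starting around 1 mg/mL, before adding salts. Rinse the monolayers well, and try fivefold and twentyfold lower doses. Serum usually prevents these clumps with silica, but other oxides may differ, so image a pilot monolayer and look for discrete spots without apical lumps. Coating changes uptake, so if protein-free exposure is essential, try a dilute 30 minute pulse followed by a chase, though reliable counts may remain out of reach.

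The other candidate is slow, salt-driven aggregation and settling, if you sized only fresh suspension. Incubate particles for the full exposure time in fresh and cell-conditioned saline, then image both in cell-free dishes. Clumps in both implicate the salts, clumps only in conditioned saline implicate secretions, and none in either points to membrane contact. Precoating should help with all three.

Add a membrane stain to separate attached from internalised particles, and set excitation using single particles. Where clumps persist, take an unsaturated low-power stack and divide their integrated intensity by single-particle intensity scaled to the same settings. Report these estimates separately from spot counts.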